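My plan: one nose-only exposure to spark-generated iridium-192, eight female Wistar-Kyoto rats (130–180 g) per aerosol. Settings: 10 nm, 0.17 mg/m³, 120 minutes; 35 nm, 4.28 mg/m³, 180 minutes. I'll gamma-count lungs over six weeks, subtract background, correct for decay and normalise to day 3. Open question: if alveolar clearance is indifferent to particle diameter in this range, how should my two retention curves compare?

An alveolar macrophage meets quite different loads in your two groups, since concentration multiplied by time differs about 38-fold. If the heavier load slowed it down, a dose effect would look like a size effect. A rat breathing roughly 0.13 L/min inhales about 3 µg of the 10 nm aerosol or 100 µg of the 35 nm aerosol, leaving perhaps 1 µg and 20–40 µg in the deep lung.

Shared among roughly ten million macrophages, the larger burden is only a few picograms each. Even as loose agglomerates, that occupies a few cubic micrometres in a cell of about a thousand, whereas overload begins at around 6% of cell volume. The fine primary particles add surface area, but roughly tens of square centimetres per lung is still below the hundreds associated with impaired clearance of poorly soluble, low-toxicity dusts. You would probably need around ten times your higher burden for this to matter, so the macrophages should keep working normally in both groups.

The particles also have different first days. The two sizes deposit in different proportions in the nose, airways and alveoli, and those landing on mucus are carried to the throat and swallowed, along with any groomed from the fur. That changes the early counts considerably, but most of this material has left by day 3, and any effect of the extra hour of restraint should have passed too. Your normalisation therefore starts both curves with predominantly alveolar material. Iridium dissolves very little, so the label continues to follow the particles, and about two-thirds of its radioactivity remains undecayed at six weeks.

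If clearance is indifferent to diameter, your normalised curves should essentially overlap, both declining slowly, with much of the day 3 burden still present at six weeks. The absolute lung burdens will differ greatly, but the fractions retained should be similar.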